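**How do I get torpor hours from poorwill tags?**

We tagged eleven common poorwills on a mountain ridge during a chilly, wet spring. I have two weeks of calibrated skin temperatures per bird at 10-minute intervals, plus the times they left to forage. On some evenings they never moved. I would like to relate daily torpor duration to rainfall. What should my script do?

People usually subtract a few degrees from the temperature just before departure, but that assumes the skin is warm then. In cold weather it may not be, and the resulting threshold misses torpor. Switching to the mode won't help if birds sit cold for days.

Have your script find the 80th percentile of each bird's whole cleaned fortnight, then take off 3°C. Don't calculate it daily, because a rainy day may have no warm readings. Mark runs of two or more values below that line and add up their minutes per roosting period (per calendar day when birds stay put). Skip days lacking over an hour of data.

Most importantly, graph each bird with its percentile and threshold. Unless more than about 20% of its readings are warm, the percentile will be too low as well. Keep such birds, labeling their hours "at least."

This is a rule of thumb borrowed from bats, without physiological validation. See whether your rainfall relationship holds with a higher percentile, with other offsets, without those birds, and using daily minima.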